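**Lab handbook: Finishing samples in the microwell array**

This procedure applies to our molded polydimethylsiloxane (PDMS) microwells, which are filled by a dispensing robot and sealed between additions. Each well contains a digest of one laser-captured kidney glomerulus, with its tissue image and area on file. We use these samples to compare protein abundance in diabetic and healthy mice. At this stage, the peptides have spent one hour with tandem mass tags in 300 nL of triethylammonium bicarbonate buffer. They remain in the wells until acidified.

1. Confirm that each well holds at least 800 nL, since the additions expand the reaction about 2.7-fold.
2. Dispense 100 nL of 200 mM Tris, pH 8, for 50 mM final. Its amine inactivates surplus tag. Do not substitute the standard hydroxylamine, which can cause bubbling and darkening in PDMS when formic acid follows. Our wells are made of the same polymer as microfluidic chips, and bubbles could displace their contents.
3. Reseal and shake for one hour. The 15 minutes allowed for hydroxylamine should not be assumed sufficient for Tris.
4. Dispense 400 nL of 10% formic acid to acidify to 5%. The bicarbonate buffer need not be replaced. If the digest includes acid-cleavable surfactant, allow 55 minutes at 40 °C to break it down.
5. Pool and desalt on C18 to remove salts before injection.

Before using tissue, photograph these steps in reagent-only wells and look for bubbles or discoloration, because the evidence comes from one chip design. Also spike a quenched well with unlabeled peptide. Any tagging calls for longer or stronger Tris treatment.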